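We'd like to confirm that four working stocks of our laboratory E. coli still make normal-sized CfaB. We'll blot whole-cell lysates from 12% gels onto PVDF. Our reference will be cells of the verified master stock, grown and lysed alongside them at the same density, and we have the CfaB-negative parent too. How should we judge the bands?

Whenever position establishes identity in a crude sample, I ask whether the reference experiences the same conditions, since the surrounding mixture can change a protein's speed. CfaB in lysate can lag behind purified CfaB, so a purified standard has to be mixed into lysate to be a fair guide.

That false mismatch requires a difference in background, and you have none. Your reference is already in lysate of the same strain, prepared the same way, so any slowing applies equally.

Load equal cell equivalents of the master, working stocks and parent in neighbouring lanes. Accept each stock whose band aligns with the master's and is absent from the parent.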